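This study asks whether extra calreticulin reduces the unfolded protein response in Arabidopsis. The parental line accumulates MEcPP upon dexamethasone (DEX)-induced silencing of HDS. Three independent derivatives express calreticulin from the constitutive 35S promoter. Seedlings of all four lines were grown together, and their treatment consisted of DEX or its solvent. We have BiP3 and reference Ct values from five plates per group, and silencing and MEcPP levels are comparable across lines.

Stress transcripts can respond to an inducing chemical as well as to the protein it induces. Estradiol can lower MEcPP-triggered BiP3 expression in plants lacking an estradiol-inducible construct, despite unchanged silencing and MEcPP. Experiments using it therefore need the parent given both inducers ahead of unstressed baselines.

Here, overexpression is constitutive and no plant receives estradiol, so the standard comparison applies. We will calculate Ct(reference) − Ct(BiP3) per plate, fit a genotype × DEX ANOVA, and report each derivative's DEX response relative to the parent's, with confidence intervals.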